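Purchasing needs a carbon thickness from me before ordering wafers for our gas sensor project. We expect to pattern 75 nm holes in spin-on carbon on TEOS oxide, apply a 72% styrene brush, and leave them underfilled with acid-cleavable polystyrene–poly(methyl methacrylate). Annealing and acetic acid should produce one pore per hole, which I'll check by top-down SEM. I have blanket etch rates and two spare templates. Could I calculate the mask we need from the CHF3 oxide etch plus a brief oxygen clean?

That calculation leaves out a substantial loss. With the holes, brush and underfilled polymer you describe, removing the PMMA leaves tens of nanometers of polymer below each opening. Your SEM will not show it, and the oxygen that clears it also consumes your mask. Use the spare templates before ordering.

1. Graft the brush on both from a 3.0 wt% solution at 220 °C for 10 minutes, and rinse. Set one aside as a control.
2. Underfill the other, anneal at 230 °C for 30 minutes, and soak it in glacial acetic acid for 5 minutes.
3. Examine cross-sections of a few holes from each by transmission electron microscopy. Measure the residue and the height of the polystyrene around the pore.
4. If you find just a thin brush layer, your brief clean stands. If both templates hold thick residue, rinse the brush better and section again. If only the assembled one does, use that thickness below.
5. Find the in-hole rate by sectioning a piece after a short, directional oxygen etch. Blanket rates need not apply at the bottom of a narrow pore.
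6. Calculate oxygen time as plug thickness divided by that rate, then add overetch.
7. For both carbon and polystyrene, calculate mask loss as oxygen time multiplied by the oxygen erosion rate, plus CHF3 time multiplied by the CHF3 erosion rate. Each must outlast its total with a margin.

For a starting recipe, use 10 seconds of inductively coupled oxygen plasma, 210 seconds of CHF3, and a tetramethylammonium hydroxide strip. In this system it transfers holes a little over 20 nm wide with almost no diameter change. Recalibrate both times on your etcher.

How the plug responds to a different fill depth is unsettled, so section again if you change the carbon height or fill. Order the thickness that covers both etches with your margin.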